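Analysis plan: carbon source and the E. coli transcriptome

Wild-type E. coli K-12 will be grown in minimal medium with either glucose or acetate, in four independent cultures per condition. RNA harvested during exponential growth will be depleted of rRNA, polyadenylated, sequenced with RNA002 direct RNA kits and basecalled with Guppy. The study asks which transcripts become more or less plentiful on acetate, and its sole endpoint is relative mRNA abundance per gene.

This platform can mislead when an uncalled site is taken to be unmodified. ELIGOS misses several real rRNA modifications, including 23S m6A1618, in at least one wild-type E. coli strain. Because that outcome varies by laboratory, a study of modification loss has to verify each site in its own wild type at matching depth. Our endpoint comes from assigning reads to genes and uses no modification calls. Standard count analysis is therefore appropriate, and neither unmodified transcripts nor site-by-site downsampling is needed.

1. We will prepare libraries in batches containing equal numbers of glucose and acetate cultures, and record the batch and flow cell for each.

2. We will basecall all runs with the same Guppy version, model and quality filter, and tabulate read yield and length.

3. We will align reads to the K-12 genome with minimap2, retain primary alignments with a mapping quality of at least 10, and discard residual rRNA and tRNA reads.

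4. We will count reads per gene on the annotated strand with featureCounts in long-read mode. A read spanning several genes of an operon will count towards each of them.

5. We will retain genes with at least 10 reads in at least four libraries.

6. We will normalise with DESeq2 size factors, and inspect a principal component plot of variance-stabilised counts for batch effects or swapped samples. A library will be excluded only for a documented technical failure.

7. We will fit the raw counts in DESeq2 with terms for batch and carbon source, and adjust P values by the Benjamini-Hochberg procedure.

8. We will tabulate the normalised mean count, log2 fold change, standard error and adjusted P value for every retained gene.

Genes with an adjusted P below 0.05 will be reported as differing in relative abundance between acetate and glucose, ranked by fold change.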